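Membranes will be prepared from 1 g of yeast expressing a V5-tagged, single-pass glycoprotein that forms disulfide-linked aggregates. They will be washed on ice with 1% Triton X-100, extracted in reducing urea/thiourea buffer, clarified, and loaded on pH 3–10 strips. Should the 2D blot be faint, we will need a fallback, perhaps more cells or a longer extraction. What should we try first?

Both fallbacks retain a step that strips the bilayer from an embedded aggregate. Such treatment can produce bigger, less soluble particles, probably because the membrane-spanning regions are left to pack against one another.

A faint blot could thus mean that Triton has put the target beyond the reach of your buffer. More cells would mostly feed the discarded pellet. I would remove the detergent wash first, as follows.

1. Boil the old pellet in 4% SDS with DTT and look for the target by SDS-PAGE and blotting.
2. Prepare fresh membranes without detergent, collecting them at 16,000 × g for 45 minutes, and leave them unwashed.
3. Mix them for an hour at room temperature in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT.
4. Spin again at 20°C, check equal proportions of both fractions by immunoblot, and focus the supernatant.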